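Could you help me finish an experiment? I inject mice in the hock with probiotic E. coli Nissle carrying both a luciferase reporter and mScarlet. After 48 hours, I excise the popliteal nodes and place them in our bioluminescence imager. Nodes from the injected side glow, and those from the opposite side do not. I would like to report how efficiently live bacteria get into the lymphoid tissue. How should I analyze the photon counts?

Your imager cannot separate light from the interior from light produced on the capsule or in adhering lymphatics. Calibrating photons against colonies would preserve that ambiguity, since a homogenate pools the same structures and may give up to about a thousand colonies with hardly any entry. Here is what I would do.

First, assign half of your next cohort to culture, to confirm viability and estimate the burden. Grow colonies without selection to see whether they retain mScarlet.

Second, fix the other half's nodes at 48 hours with the surrounding fat attached. Cryosection at multiple depths, or all the way through if colonies are scarce, and stain with anti-B220, anti-CD3 and DAPI. Process nodes from mice given nonfluorescent Nissle alongside them.

Third, and most importantly, image the full area of each section at about 40×. Score every intact rod as lying in adjacent tissue, capsule or subcapsular sinus, B-cell zone or T-cell zone.

For each animal, divide the B-cell and T-cell zone counts by the total. Present that fraction with the raw counts and cultures, and describe the photons as signal associated with the node.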